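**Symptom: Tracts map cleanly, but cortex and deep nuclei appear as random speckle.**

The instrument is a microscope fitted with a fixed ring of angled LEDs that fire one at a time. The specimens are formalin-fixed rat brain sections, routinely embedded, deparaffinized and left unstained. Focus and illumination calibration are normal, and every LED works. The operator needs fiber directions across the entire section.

**Likely cause:** Removing paraffin leaves gray matter scattering too weakly to give orientations, whether the light rotates or switches between LEDs. The speckle does not demonstrate absent fibers.

**Remedy:** Cut another section, dry it below the wax's melting point, and image it still embedded, without solvents or mountant. Shorten the exposure until nothing saturates and use it for every LED. If no tissue remains, staining offers partial recovery.

**Verification:** Evidence for this fix is sparse. Confirm that cortical pixels show opposing intensity peaks and that their directions repeat in the next section.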